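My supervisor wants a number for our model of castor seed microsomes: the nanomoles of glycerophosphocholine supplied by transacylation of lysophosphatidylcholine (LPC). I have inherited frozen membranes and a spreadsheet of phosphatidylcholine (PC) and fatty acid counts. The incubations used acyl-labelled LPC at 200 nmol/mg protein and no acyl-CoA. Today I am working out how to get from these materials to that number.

The model would inherit any distortion from that dose, since surplus LPC can favour fatty acid over PC. Safflower membranes hold only about 14 nmol/mg. I must measure castor's pool per tube, E, and rerun with an equal addition, A, varying it too because the evidence is sparse. My total, T, will include counts in PC and diacylglycerol, which probably forms from it. Native LPC dilutes the tracer, so S is stock specific activity times A/(A + E). Each transacylation consumes two LPC and releases one glycerophosphocholine, making my estimate T/(2S).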